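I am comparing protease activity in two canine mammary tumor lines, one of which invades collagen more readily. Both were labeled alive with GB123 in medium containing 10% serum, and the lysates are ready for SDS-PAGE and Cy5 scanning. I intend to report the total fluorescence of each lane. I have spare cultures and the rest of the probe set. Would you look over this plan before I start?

Those totals could turn a difference in serum carryover into an apparent difference in protease activity. GB123 labels albumin without using its warhead, and the label persists through SDS-PAGE.

Label spare cultures of each line with the inactive amide GB125, and others with GB123 after JPM-OEt pretreatment. Expect a strong band near 66 kDa in these controls as well as your samples, whereas quenched GB119 should show it only faintly. Its intensity is not predictable, so inspect your own gel. Compare the lines using only individual bands that are inhibitor-sensitive and absent with GB125.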